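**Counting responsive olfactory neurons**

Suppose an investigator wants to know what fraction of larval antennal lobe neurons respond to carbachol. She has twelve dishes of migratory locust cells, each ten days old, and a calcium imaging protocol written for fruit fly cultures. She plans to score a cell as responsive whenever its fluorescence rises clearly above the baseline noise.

Cultured locust neurons rapidly sequester and expel several common AM ester indicators, leaving little to report cytosolic calcium. With the fly protocol, responsive cells could thus be counted as silent. She should start with Cal-520 AM, loading 8 µM at 30 °C for 90 minutes, and end each recording with 5 µM calcimycin. Because this ionophore raises calcium without receptors, a cell that barely brightens cannot be scored as a true nonresponder. Which dyes fail is only loosely documented, so the same check can decide whether the fly dye is usable.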